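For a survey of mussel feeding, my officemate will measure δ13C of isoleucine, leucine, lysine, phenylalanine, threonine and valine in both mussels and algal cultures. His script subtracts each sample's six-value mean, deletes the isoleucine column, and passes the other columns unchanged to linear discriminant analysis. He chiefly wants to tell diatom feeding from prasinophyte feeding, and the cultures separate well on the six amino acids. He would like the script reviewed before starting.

The usual way to handle an absent amino acid is to keep the other five and trust the original separation, and its flaw is that two sources can merge while the classifier goes on naming them. Diatoms and prasinophytes do this in one culture library when isoleucine is excluded altogether.

Here, however, isoleucine is measured in every sample and enters the mean before its column is deleted. The six centred values sum to zero, so

centred Ile = −(centred Leu + centred Lys + centred Phe + centred Thr + centred Val).

The deleted column can be recovered exactly, and the classifier has all the information in the six-value pattern. Removing one column also avoids the singular covariance matrix that six linearly dependent columns would produce.

He should keep the order of operations identical for mussels and cultures, and should not centre again after the deletion, since that would remove isoleucine's contribution. His ordinary cross-validation of the diatom–prasinophyte pair is sufficient, as there is no reduced panel to test. I would approve the script as written.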